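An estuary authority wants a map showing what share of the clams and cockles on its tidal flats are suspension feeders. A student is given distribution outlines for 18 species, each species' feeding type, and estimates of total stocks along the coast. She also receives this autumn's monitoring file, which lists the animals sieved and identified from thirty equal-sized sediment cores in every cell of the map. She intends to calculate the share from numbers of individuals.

Question 1. Under what circumstances can weighting by abundance make a map like this worse?

Answer. It can do so when the abundances are crude substitutes, such as coastwide stock divided by the area of a distribution outline. These ignore how much numbers vary between places, and the resulting error can exceed the bias from leaving abundance out. With nothing better available, she would start from the fraction of species present that are suspension feeders.

Question 2. Do those circumstances hold on these flats?

Answer. They do not. Every cell was cored with the same effort, so she has direct local counts wherever she needs an estimate. Nothing has to be inferred from the stocks or outlines, and her intended approach is correct.

Question 3. How should she obtain the value for a cell?

Answer. She should pool its thirty cores, add up the individuals belonging to suspension-feeding species, and divide by the total number of clams and cockles found. If one cockle species dominates the answer, that properly reflects its dominance in the sediment.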